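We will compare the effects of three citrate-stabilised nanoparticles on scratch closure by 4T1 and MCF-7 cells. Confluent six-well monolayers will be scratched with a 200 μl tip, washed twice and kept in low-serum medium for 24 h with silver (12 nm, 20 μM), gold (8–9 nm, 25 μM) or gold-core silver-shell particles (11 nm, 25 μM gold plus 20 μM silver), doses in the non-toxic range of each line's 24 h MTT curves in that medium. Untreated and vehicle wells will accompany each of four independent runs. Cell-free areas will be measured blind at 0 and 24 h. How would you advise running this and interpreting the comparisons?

A scratch closes through movement and division, offset by cell loss, so the first question is whether particle-induced death could pass for slower migration. Silver can kill cells, but these doses were chosen from the non-toxic range for the same lines, medium and exposure time. Producing a substantial closure deficit would require appreciable cell loss or selective killing at the wound edge. Metal particles can add absorbance in MTT assays, but only about 2 μg/ml silver and 5 μg/ml gold are present, so they are unlikely to conceal extensive death. Confluent monolayers also usually tolerate particles at least as well as sparser cultures. Death is therefore an unlikely explanation, and the 24 h images will reveal any obvious rounding or detachment.

Proliferation could also contribute, particularly in fast-growing 4T1 cells. However, low serum and confluence restrain division, and a large treatment difference in growth should have lowered the MTT signal. The remaining contribution is probably too small to explain a marked effect.

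The experiment can be run as planned. The same marked fields should be imaged at both times, with similar starting widths, and closure expressed as the percentage of initial cell-free area covered. Each treatment should be compared with its vehicle within each line and run, with untreated wells showing any effect of the vehicle. MCF-7 will probably close less than 4T1, leaving a smaller range in which to detect inhibition, so raw closure should not be used to rank the lines' sensitivity.

A consistent reduction can reasonably be read as inhibited collective migration at a non-toxic dose. The core-shell dose matches each single-metal dose, so comparison with gold shows the effect of adding the shell, while comparison with silver shows whether the same amount of silver acts differently on a gold core. A stronger core-shell effect would identify the more effective formulation, although it would not by itself establish synergy.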